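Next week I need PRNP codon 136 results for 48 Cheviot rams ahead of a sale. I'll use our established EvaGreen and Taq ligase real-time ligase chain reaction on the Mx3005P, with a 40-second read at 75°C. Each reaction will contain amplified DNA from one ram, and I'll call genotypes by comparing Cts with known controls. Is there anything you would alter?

Your program is fine for this job. The length of the read becomes a concern when you are seeking rare V136 alleles in pooled DNA, where 40 seconds rather than 30 raises wild-type background and makes the limits about threefold worse. You have one ram per reaction, so V136 will account for none, half or all of the alleles. A carrier's signal will be far ahead of background, and anything from 30 to 40 seconds is adequate. Run the rams with your usual controls and keep the 40-second read.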